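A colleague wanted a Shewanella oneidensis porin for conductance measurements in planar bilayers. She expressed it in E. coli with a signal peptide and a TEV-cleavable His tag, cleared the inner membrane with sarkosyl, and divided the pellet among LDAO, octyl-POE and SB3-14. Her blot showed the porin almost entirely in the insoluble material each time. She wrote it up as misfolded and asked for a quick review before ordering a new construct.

The blot does not establish misfolding, because all three samples had been through sarkosyl. That treatment can leave a recombinant porin insoluble in a detergent that would have extracted it from untreated membranes. A fourth detergent on the same pellet may fare no better.

She should hold the order and split fresh total membranes, giving only one half the sarkosyl wash. She can then extract portions of each half with 1% SB3-14 or 5% Elugent overnight at 4 °C, spin for an hour at 100,000 × g, and blot equivalent amounts of all supernatants and pellets, including the wash. Evidence for this effect is narrow and many porins tolerate sarkosyl, so her own blot should decide.

If the untreated half releases the porin, she should extract directly and let nickel chromatography and gel filtration remove the inner membrane proteins. She should also try tag cleavage in each detergent, since SB3-14 can inactivate TEV protease. Folding can then be judged on purified protein, from its oligomeric state and its gel mobility with and without boiling.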